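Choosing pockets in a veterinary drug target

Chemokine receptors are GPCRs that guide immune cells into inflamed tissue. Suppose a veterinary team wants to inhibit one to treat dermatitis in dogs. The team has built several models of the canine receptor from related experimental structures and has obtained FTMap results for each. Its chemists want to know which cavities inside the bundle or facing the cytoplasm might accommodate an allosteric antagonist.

The decision should rest on each pocket's rank within a structure. The 16-cluster rule used for soluble proteins can be expected to eliminate over a third of real interior GPCR allosteric sites, some of which bind potent compounds at hot spots of 7 to 13 clusters. Counts are probably depressed because other sites absorb probes and because one cavity's share can be divided among several hot spots.

1. Prepare the input. Retain only the seven-helix domain and complete any missing side chains, so that probes are not lost to irrelevant surfaces or false cavities.
2. Map with both FTMap and FTSite. The former orders single hot spots by cluster count, while the latter groups neighbors and orders them by probe-protein contacts.
3. Retain every pocket in the top three of either program. In FTMap, these are hot spots 0, 1 and 2. This is the central step, and each program can recover sites that the other misses.
4. Reconsider the rest. Add the counts of hot spots occupying one cavity, starting with centers within about 5 Å, and retain pockets that rise into the top three. Only isolated examples support this adjustment.
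5. Repeat for every conformation, accepting a pass in any. Counts can set the order of follow-up, but no reduced threshold has been validated.
6. Superimpose ligands and lipids from the experimental templates to label orthosteric and lipid sites, which frequently come first.

Test the procedure on related receptors with known modulators, scoring a hit when a hot spot lies within 5 Å of the deleted ligand. If known sites are missed, extend the rank limit for that family.

The resulting pockets are candidates, and the false-positive rate is unknown. Recovery may be poorer in models or in structures solved without a modulator. Neither program is parameterized for the membrane-facing surface, so an empty map there does not exclude binding.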